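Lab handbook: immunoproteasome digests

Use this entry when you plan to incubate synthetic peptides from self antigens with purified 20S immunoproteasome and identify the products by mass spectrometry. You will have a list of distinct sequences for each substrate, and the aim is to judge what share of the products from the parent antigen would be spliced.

1. Subtract enzyme-free products to remove background.
2. Exclude products sharing junctions with faulty precursors in undigested stock, because digested impurities imitate splicing and survive subtraction. Verify key hits using independently synthesized substrate.
3. Require eight residues or more throughout, so counts are comparable.
4. Separate products containing the substrate's first or last residue, in either partner, from internal products. With constitutive 20S, about half and one-eighth respectively score as spliced, so pooling inflates protein estimates.
5. Report spliced/total for each class. The pattern isn't established for immunoproteasomes, but splitting is cheap, so do it for every digest.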